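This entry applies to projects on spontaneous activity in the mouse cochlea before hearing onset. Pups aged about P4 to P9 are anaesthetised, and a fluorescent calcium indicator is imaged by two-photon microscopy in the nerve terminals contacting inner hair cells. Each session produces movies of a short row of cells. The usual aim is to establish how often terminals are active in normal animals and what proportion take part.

1. Breed Snap25-GCaMP6s pups, or use NeuroD1-Cre with Cre-dependent GCaMP6f. This choice matters most. Neonatal AAV9-syn-jGCaMP8f can lower detected rates by about an order of magnitude, probably because poor expression hides small transients. Normalising afterwards cannot retrieve them.
2. Preserve the duct membranes when opening the bone, because rupture exaggerates supporting-cell waves.
3. Acquire at least five minutes per field across both sides of the cells, since pillar terminals are more active than modiolar ones.
4. Replace defocused frames, correct drift and interpolate the gaps, so that timing stays accurate.
5. Segment terminals and calculate (F − F0)/F0 against baseline F0. To reject noise, require peaks above twice the trace's standard deviation and longer than 200 ms at half maximum.
6. Give events per minute and the active share of visible terminals. State the duration, because longer movies catch more rarely active terminals.
7. Plot rates against brightness and noise to expose missed events. Evidence on viral labelling is narrow, and other vectors may work, so validate each against transgenic animals.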